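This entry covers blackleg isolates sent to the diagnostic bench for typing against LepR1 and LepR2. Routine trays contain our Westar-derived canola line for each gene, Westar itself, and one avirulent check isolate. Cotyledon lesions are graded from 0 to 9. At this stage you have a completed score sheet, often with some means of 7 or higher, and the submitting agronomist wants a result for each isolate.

1. Enter high scores from these lines as "undetermined." Their background can express resistance so poorly that an avirulent isolate gains several points and crosses the customary cutoff of 6.

2. Do this even when the check passes. Some avirulent isolates remain restricted on a weak line while others spread.

3. Rerun the unresolved isolates on verified, homozygous Topas lines carrying the same genes. This step matters most, because strong expression separates the two classes.

4. Include plain Topas, and repeat unless it exceeds about 8 by day 14. Poor infection can imitate resistance.

5. Set each gene's cutoffs using several avirulent checks and a virulent one. Expect roughly 2–5 and above 8, but trust your own checks, since those ranges rest on few isolates.

6. Grade about 32 lesions across eight seedlings on days 10 and 14. Mixed reactions or late collapse suggest weak expression, which early reading alone cannot fix.

7. Issue "virulent" when disease on the validated line nears that on Topas, and "avirulent" when it is clearly restricted, because that contrast reflects the gene.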